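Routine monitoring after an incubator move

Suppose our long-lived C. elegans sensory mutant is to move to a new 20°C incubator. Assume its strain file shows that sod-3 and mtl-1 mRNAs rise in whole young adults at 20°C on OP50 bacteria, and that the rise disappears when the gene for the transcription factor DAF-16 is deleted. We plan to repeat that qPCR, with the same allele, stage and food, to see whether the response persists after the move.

The strain file already shows a rise that requires daf-16 in this very mutant, which qualifies both genes as markers. The trouble comes with strains such as daf-10(m79), whose whole young adults show no increase in either mRNA at 20°C despite needing DAF-16 for most of their extra lifespan. Our strain's reporters respond, so the ordinary procedure applies.

1. Raise mutant and wild type together in the new incubator, in at least three independent cultures each, so that both experience the same conditions.

2. Collect young adults fed on OP50, because the markers were validated at that stage and on that food.

3. Measure both targets and several reference genes, with the usual plate controls. The references correct for differences in RNA input.

4. Subtract the mean reference cycle threshold from each target's, then subtract the wild-type average of that value from the mutant average. This gives ΔΔCt, and with efficient primers the fold change is 2^(−ΔΔCt).

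5. If both genes are induced within their usual range, log the response as retained and carry on using the incubator.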